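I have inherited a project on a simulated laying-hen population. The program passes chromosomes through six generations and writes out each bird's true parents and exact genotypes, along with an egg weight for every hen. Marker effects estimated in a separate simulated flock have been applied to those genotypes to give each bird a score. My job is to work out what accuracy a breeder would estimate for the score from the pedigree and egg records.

Could anything make these scores depart from additive inheritance? In real flocks, faulty genotype calls, imputation and misrecorded sires can, and then the score's residual variance has to be estimated. My files contain true parents and exact genotypes, so those sources of noise do not exist. I will run the ordinary two-trait pedigree REML analysis, holding the score's residual variance near zero, leaving out the residual covariance and estimating the egg-weight residual. The genetic correlation between score and egg weight, with its standard error, is the figure I need.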